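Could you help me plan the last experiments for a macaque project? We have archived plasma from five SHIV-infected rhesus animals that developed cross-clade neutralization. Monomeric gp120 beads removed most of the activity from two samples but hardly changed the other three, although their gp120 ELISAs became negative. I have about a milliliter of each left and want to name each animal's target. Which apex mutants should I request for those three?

Request mutants at 160, 166, 169 and 171, but reserve plasma from all five animals for N332-supersite glycan knockouts first. Your three undepleted samples could still target that site. Their negative ELISAs establish only that antibodies binding your gp120 preparation are gone.

1. Choose at least four pseudovirus strains that each animal neutralizes, ideally from different subtypes.
2. Titrate unadsorbed plasma against each parent, its single knockout, and a double knockout that also lacks a neighboring supersite glycan. The double matters because antibodies can fall back on nearby glycans.
3. Divide parent ID50 by mutant ID50, and do likewise for the apex set.
4. Compare the sites by median loss and fraction of strains affected. Consistent knockout losses in four or more strains support N332 even where the beads did nothing.

In humans, as many as half of broad N332-dependent plasmas deplete weakly. Reports conflict, however, and the proportion may not carry over to macaques, so set each animal's bead result beside its knockout result to see what holds in yours.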